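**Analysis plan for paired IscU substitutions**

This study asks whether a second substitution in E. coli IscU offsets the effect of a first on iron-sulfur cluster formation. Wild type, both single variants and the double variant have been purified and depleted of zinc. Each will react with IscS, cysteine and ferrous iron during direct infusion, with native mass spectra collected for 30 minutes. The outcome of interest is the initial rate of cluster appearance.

**Eligible data.** Kinetic analysis will use anaerobic runs in 200 mM ammonium formate, pH 8.0, at a 1:50 ratio of IscS to IscU. Conventional ammonium acetate is excluded regardless of spectral quality, because it inhibits assembly. A restricted sulfur supply could bring wild type and the double variant to the same rate and imitate rescue.

**Prior calibration.** Because formate retains some inhibitory effect, every scaffold will first be assayed at 456 nm in that medium and in 50 mM Tris, 150 mM NaCl, pH 8.0. Readings will be converted using ε = A/(IscU concentration × path length). Retained activity will be the initial slope in formate divided by that in Tris.

**Primary estimate.** Cluster-bound intensity will be divided by total IscU intensity and plotted against time since enzyme addition, including dead time. Initial rates will be expressed relative to wild type.

**Interpretation.** Rescue will be claimed only if the optical ranking holds across buffers and the mass spectrometric curves agree with the formate absorbance curves. No rate will be extrapolated to living cells.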